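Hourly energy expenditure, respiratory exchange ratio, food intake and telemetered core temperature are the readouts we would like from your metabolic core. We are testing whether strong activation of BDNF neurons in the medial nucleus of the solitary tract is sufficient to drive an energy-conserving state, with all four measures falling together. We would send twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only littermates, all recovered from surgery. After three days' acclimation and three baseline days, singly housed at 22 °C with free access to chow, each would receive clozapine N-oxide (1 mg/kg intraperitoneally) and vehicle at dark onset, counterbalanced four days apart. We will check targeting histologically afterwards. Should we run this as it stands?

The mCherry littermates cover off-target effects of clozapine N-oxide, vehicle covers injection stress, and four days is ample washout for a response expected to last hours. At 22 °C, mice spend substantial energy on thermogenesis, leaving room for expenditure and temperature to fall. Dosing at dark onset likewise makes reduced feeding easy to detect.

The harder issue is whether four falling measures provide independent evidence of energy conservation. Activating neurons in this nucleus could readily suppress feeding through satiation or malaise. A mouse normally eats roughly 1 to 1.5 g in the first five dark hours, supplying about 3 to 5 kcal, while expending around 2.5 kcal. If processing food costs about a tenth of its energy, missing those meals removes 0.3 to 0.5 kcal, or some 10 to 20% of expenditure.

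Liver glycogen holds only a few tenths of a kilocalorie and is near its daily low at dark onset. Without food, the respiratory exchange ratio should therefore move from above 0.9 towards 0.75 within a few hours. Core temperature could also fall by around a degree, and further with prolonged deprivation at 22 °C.

The four measures are thus physiologically linked, which would matter if the hypothesis were that these neurons lower expenditure independently of feeding. The stated hypothesis, however, is that strong activation suffices to produce a state in which intake, exchange ratio, expenditure and temperature all decline. Eating less belongs to that state by definition. Apportioning the response among its components is a separate question, and its answer would not alter whether activation produced it.

What sufficiency does require is an effective stimulus and a response attributable to the targeted neurons. A dose of 1 mg/kg is appropriate for strong hM3Dq activation, and even a torpor-like response would count as the result sought, since no selective effect on appetite or fuel choice is being asserted. Attribution comes from the vehicle crossover, the drug-treated mCherry littermates and the histology. Three baseline days establish each animal's normal nightly pattern, while hourly readings will capture a dip that daily averages could conceal.

The study should run as proposed. Compare the drug-minus-vehicle time courses between the two groups of twelve, and read a concurrent fall in all four measures, specific to the hM3Dq mice, as evidence that strong activation is sufficient to drive the energy-conserving state.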